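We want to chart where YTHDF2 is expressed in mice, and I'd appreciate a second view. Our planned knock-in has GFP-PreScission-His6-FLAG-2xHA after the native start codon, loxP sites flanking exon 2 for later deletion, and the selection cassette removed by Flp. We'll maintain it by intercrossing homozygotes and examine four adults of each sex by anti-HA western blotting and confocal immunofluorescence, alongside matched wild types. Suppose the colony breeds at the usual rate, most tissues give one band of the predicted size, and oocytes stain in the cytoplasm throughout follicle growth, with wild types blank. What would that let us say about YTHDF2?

I'll trace the signal from the gene onward. Transcription uses the native promoter and the cassette is gone, so the small remaining recombination sites are unlikely to redirect expression. Translation then adds roughly 30 to 35 kDa of tag, which makes me wonder whether the fusion still works. Your breeding scheme tests that: females need YTHDF2 to make oocytes that support early development, and homozygotes have no untagged copy. A seriously disabled protein would therefore impair breeding. Normal fertility argues strongly against that, although subtle effects elsewhere remain possible.

Next, the tag could be cleaved off, leaving HA staining that no longer follows YTHDF2. Mice lack PreScission protease, and substantial cleavage by other enzymes would probably give smaller HA bands. One band of the predicted fusion size makes that unlikely in the tissues tested. At detection, blank wild types exclude appreciable antibody background and autofluorescence, while cytoplasmic staining fits a protein that acts on cytoplasmic mRNA.

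I would conclude that YTHDF2 is broadly expressed in adult mice, predominantly as full-length protein among the forms carrying this N terminus, and is present in oocyte cytoplasm throughout follicle growth. The fusion retains enough function to support fertility and is a credible reporter of the native protein. A tissue band doesn't mean that every cell expresses it, and a blank lane means only that it is below detection. What it does at each follicle stage is a question for the later deletion.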